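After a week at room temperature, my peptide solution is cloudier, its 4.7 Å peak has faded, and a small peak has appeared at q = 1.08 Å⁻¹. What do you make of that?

Most likely the fibrils have bundled and repacked, which could explain all three changes without any loss of β-sheet. Strands can stay 4.7 Å apart in a lattice that gives no reflection there. Settling out of the beam could also weaken that peak, but would not create a new one.

The new peak corresponds to 5.8 Å. It may be the distance between tightly stacked sheets, though that is tentative. It could also reflect a new crystalline form or imperfect background subtraction, so check the raw curve and blank before assigning it.

Spin down an aliquot and measure the wet pellet and supernatant separately. A strong 4.7 Å peak in the pellet supports settling. If it is missing there too, run FTIR on equally aged, TFA-free material in D₂O. A strong band near 1620 cm⁻¹, with fibrils by cryo-EM, indicates differently packed β-sheets.

After a week at room temperature, also check pH, look for microbes under a microscope, and run LC-MS for degradation.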